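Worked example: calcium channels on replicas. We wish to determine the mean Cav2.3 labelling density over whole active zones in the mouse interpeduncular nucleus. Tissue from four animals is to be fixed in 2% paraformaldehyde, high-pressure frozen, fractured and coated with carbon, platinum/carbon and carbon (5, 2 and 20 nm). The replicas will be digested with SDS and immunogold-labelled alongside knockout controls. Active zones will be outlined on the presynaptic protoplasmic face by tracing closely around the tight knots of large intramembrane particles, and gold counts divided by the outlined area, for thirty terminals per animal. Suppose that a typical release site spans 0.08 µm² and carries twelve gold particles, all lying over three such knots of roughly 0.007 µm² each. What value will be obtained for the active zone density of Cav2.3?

Let's follow the channels through to the final division. At fracture, each one stays with either the protoplasmic or the exoplasmic leaflet. Those retained in the replica must then survive SDS digestion and bind antibody, so some go uncounted. That matters if you want absolute channel numbers, but you are asking for labelling density, and your twelve particles already include those losses. The knockouts will show how much of the gold is nonspecific.

Next, the antibodies can place gold roughly 20 to 30 nm from its epitope. A knot of 0.007 µm² has a radius of about 47 nm, so a close outline could exclude some particles. In your example all twelve lie over the knots, so the numerator survives intact.

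What gets left behind is membrane area. The knots are clusters within the active zone, and tracing tightly around them discards the membrane between them. Three knots total 0.021 µm², only about a quarter of the 0.08 µm² release site. Your outlines would have to cover nearly the whole site for this to be harmless. Treating each knot separately gives the same inflated result, and neither the knockouts nor additional terminals would expose it.

You will obtain 12 divided by 0.021, or about 570 gold particles per µm². That is the density within the clusters, and it is about 3.8 times the whole active zone density you want, which is 12 divided by 0.08, or 150 per µm². To get the latter, draw one boundary around the entire release site, including the membrane between knots, using the overall particle field and membrane contour. Ideally, check that boundary by co-labelling active zone proteins such as RIM and neurexin, and use only completely exposed sites. You can report the 570 separately as the within-cluster density.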